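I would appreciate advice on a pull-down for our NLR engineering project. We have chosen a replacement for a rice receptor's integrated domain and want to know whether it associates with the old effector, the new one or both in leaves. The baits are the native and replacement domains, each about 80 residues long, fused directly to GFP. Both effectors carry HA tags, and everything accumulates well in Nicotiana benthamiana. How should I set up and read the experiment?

A standard co-IP will answer this. Extra care is needed when the bait is a whole chimeric receptor, because the old effector can associate with regions retained from the parent and give a band unrelated to the new domain. Your baits contain only the small domains and GFP. Those other regions are absent, so a domain-deleted receptor would add nothing here.

Express each domain with each effector, and include free GFP with both effectors to reveal association with the tag or beads. Use the native domain with the old effector as your positive control. Check that inputs are comparable, adjusting Agrobacterium densities if necessary. Capture on anti-GFP beads, wash all samples identically, and probe inputs and eluates for both tags. Repeat with independent infiltrations.

Read a reproducible band above the GFP background as association with that domain. If the old effector comes down with the replacement, take it seriously as a property of your candidate. Purified proteins can establish whether the contact is direct, and activation can be tested once you assemble the receptor.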